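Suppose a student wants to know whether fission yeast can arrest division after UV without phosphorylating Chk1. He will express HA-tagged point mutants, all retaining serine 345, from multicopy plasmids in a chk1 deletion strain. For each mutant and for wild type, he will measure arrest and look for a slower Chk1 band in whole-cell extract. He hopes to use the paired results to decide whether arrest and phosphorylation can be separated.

**1. His argument would rest on missing shifts in multicopy mutants. Why does that matter?**

Such a mutant can be phosphorylated after UV with no shift visible in whole-cell extract, as is true of Chk1-D469G. A shifting wild type does not exclude this. Arrest without a shift therefore cannot establish arrest without phosphorylation.

**2. What must he add?**

He must immunoprecipitate each nonshifting mutant through its tag, starting from 10 mg of protein prepared with phosphatase inhibitors, and blot for both phospho-S345 and HA. He needs unirradiated and 100 J/m² samples, with wild type and S345A treated alike. If recovery is poor or the controls misbehave, he starts again.

**3. What can he then claim about a mutant that arrests?**

A repeatable UV-dependent phospho-S345 band of any strength, absent from S345A, means that the mutant has not separated the two events. A blank leaves room for trace phosphorylation and for other sites. With comparable recovery and a robust wild-type signal, he should report arrest with "no detectable S345 phosphorylation."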